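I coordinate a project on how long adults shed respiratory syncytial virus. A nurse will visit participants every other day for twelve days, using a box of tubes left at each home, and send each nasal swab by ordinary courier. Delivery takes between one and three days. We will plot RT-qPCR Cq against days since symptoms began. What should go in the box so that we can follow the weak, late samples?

Your curves could confuse courier delay with viral clearance, because nasal RNases can degrade RNA in ordinary medium. Treating samples at the laboratory comes too late to prevent this.

Supply tubes preloaded with proteinase K instead, made from 980 µL of nuclease-free water and 20 µL of 20 mg/mL enzyme. Although dilute and unbuffered, this solution has a working life of about two weeks at room temperature, so prepare each box just before the first visit. The nurse immerses the swab immediately. By the third day, incubate it with the lid still on at 37°C and then 75°C, for 30 minutes each. Regard it as infectious until you have validated inactivation. Purify the RNA, since skipping extraction costs a few cycles that late samples cannot spare.

Protection for RSV is an extrapolation from modest SARS-CoV-2 evidence. Test fresh and twelve-day-old tubes with nasal fluid and intact control virus, including a barely detectable level, over zero, one and three days at the warmest courier temperature. A drift of 3.3 cycles means roughly tenfold loss. Finish by checking paired participant swabs.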